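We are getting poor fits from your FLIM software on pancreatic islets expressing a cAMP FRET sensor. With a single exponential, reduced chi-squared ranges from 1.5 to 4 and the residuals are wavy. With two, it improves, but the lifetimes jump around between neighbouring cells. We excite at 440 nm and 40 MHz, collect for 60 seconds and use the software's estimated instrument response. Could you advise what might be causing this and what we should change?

The most likely cause is that your two-exponential fit has too few photons to constrain it. FRET sensors normally decay with multiple components, so the poor single-exponential fit is expected, but two free lifetimes can trade off against each other between cells.

We suggest these steps, in order:

- Pool each cell's photons, aiming for at least 10,000 and ideally 100,000. Determine both lifetimes globally across cells, fix them and report the amplitude-weighted mean, provided both come from the sensor. If this stabilises your existing data, you have the cause.
- Measure the instrument response using fluorescein quenched with saturated potassium iodide, with the same optics. An inaccurate estimate typically leaves ripples near the rising edge.
- Image unlabelled islets at identical settings, since 440 nm excites flavins and lipofuscin. If they give more than about 5% of your signal, exclude dim cells and bright granules. Your fast component could be FRET or autofluorescence, so compare it with their decay. If autofluorescence accounts for it, fix its lifetime from a whole-field fit, free the sensor's lifetime for each cell and report only that, since averaging both biases the result downward. Also confirm that your emission filter excludes the acceptor.
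- Halve the laser power. If lifetimes lengthen, suspect pile-up, and keep the brightest regions below roughly 400,000 counts per second with conventional counting electronics.

Your 40 MHz repetition rate is suitable. Finish an experiment with 10 µM forskolin and 100 µM IBMX: if the cells converge, some of the variation was real cAMP signalling.

If fits remain unstable, phasor analysis or mean photon arrival time will track cAMP without requiring a decay model.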